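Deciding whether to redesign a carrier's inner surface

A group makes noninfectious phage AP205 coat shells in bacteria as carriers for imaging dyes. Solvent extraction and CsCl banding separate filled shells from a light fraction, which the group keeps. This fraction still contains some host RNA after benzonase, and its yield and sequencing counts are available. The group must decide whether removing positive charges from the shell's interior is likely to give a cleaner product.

The usual approach assigns all protected RNA to the shells, but cellular complexes can reach the same density with their RNA intact. Redesigning the interior would leave that contribution untouched.

For any transcript, write the recovered amount as P = C + B(d), where C depends on shells and B(d) is background at density d. Measuring P alone cannot separate the terms. Without shells, the same procedure gives M ≈ B(d), so P/M ≈ 1 + C/B(d). The method follows from this ratio.

1. To match B, process equal numbers of producing and empty-vector cells, ideally in independent triplicates.
2. To match d, collect the mock at every particle band's position, visible or not. Buffer and total RNA cannot estimate this term.
3. To match losses, dialyze, digest, extract and sequence identically, noting yields.
4. Test the ratio of counts per million (CPM) in edgeR. Begin with CPM above 1 in two or more samples, mean particle log2 CPM above 0.5, eightfold or greater enrichment and Benjamini–Hochberg adjusted p under 0.01. Be stricter if mocks differ significantly among themselves.
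5. The CPM ratio approximates P/M multiplied by total mock RNA over total particle-fraction RNA. Obtain P/M itself by RT-qPCR of candidates and rRNA in equal volumes.
6. Expression can alter both terms, so sequence total RNA from both cultures to check abundance and induction.
7. C includes stray filled shells. Examine both fractions by electron microscopy for cellular complexes, classifying at least 100 particles per preparation as full, empty or indeterminate. Reband, and suspect carryover if RNA per unit of coat protein drops sharply.
8. C need not be enclosed, so test whether disruption makes it nuclease-sensitive, disrupting the mock too.

A substantial enclosed excess supports redesign. If P is close to M, improve purification first, although some nonselective capture remains possible. Evidence about B is sparse and its carrier is unidentified, so it must be measured in these bacteria.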